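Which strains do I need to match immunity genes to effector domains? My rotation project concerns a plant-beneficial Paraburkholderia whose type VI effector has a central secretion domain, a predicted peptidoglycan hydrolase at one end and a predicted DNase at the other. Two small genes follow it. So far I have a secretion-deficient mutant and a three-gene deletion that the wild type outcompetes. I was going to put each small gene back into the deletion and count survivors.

Keep that panel, but plan for another in a different species. Your strain might be insensitive to one domain even with both small genes gone. One gene would then give complete protection, and you would overlook the other pair. Neither secretion blots nor catalytic mutants would expose the mistake.

Start by choosing the second prey. Express each domain separately in laboratory E. coli, with a periplasmic signal peptide on the hydrolase and the secretion domain alone as a control. This tests susceptibility, while the competitions will test delivery.

Next, inventory the attacker's effectors, preferably by comparing its secretome with your secretion-deficient mutant's. Some may lie far from the secretion cluster. Kin are immune to these, but E. coli is not, so they would drown out your signal.

Delete them all, including the one you study, leaving structural and immunity genes intact. The strain must still secrete Hcp and kill no more than the secretion-deficient mutant. Leftover killing suggests a missed effector. If secretion suffers, inactivate the effectors catalytically instead.

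Supply this attacker with empty vector, the full effector, or either single-toxin truncation retaining the entire central domain. Confirm that each protein is secreted and the full effector restores killing, and carry a secretion-deficient control throughout.

Prepare four versions of each prey, with vector, gene one, gene two, or both. Mix four attackers per prey cell and incubate for four hours on agar, adjusting until full effector and vector clearly differ. Compare log-transformed survivors within each species.

A truncation blocked by one gene and not the other defines a pair. Killing confined to E. coli means that activity depends on the prey. No killing in either calls for other species or conditions.

Such kin resistance has been described only rarely, and its frequency is unknown. If your own strain resolves both pairs, skip the second panel.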